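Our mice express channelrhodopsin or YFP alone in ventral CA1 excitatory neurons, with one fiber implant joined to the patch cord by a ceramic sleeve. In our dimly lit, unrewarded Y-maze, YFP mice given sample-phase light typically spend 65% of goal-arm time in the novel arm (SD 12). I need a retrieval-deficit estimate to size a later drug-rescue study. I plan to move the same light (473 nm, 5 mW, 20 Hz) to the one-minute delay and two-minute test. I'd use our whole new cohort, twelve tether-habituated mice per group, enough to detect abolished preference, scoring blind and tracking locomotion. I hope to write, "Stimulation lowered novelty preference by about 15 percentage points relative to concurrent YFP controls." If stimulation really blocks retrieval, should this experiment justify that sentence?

Complete retrieval failure should bring the channelrhodopsin group to 50%. A 15-point deficit therefore requires controls to remain near 65%. With an SD of 12 and twelve mice per group, the standard error of the difference is about 4.9 points, giving roughly 80% power and a 95% interval of ±10 points. That is adequate, with little margin.

Tether habituation addresses the cord, tracking should expose motor effects, and heating is matched between groups. However, matching an effect of light does not prevent it from shrinking the preference available to abolish.

The 65% baseline comes from mice tested with the light off. Ceramic sleeves can leak light, and no shielding is described. In a dim maze, blue flicker on the head could mask distal cues or compete with the novel arm for attention. Tolerance of sample-phase light suggests that mice can still learn the maze, but it does not show that they will express an unrewarded preference while a new stimulus flashes. The one-minute delay may not be enough for habituation.

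If controls fell to 57%, for example, a complete retrieval block would yield only seven points, and power would drop to about 30%. Concurrent controls would reveal this only after the whole cohort had been used, leaving a poor basis for sizing the rescue study.

As planned, the experiment therefore cannot be counted on to justify the sentence, even if retrieval is blocked. Cover the connection with opaque material, then run the new light timing in separate YFP mice, such as earlier controls given fresh spatial cues. Commit the new cohort once control preference holds near 65%, and report the observed difference with its interval.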